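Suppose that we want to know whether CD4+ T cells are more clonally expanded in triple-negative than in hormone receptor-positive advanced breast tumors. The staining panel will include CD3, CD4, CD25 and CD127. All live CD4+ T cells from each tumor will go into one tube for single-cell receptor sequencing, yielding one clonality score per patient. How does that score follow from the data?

Each sequenced cell contributes one receptor identity. If clone i contains nᵢ of the N cells, its frequency is pᵢ = nᵢ/N.

Subset labels matter when regulatory and conventional repertoires are compared. In breast tumors, CD25+CD127+ cells can resemble activated regulatory cells and share their clones, so labeling them conventional can raise the measured overlap.

Here, however, all CD4+ cells are counted together. Write nᵢ = rᵢ + cᵢ + dᵢ for the clone's regulatory, conventional and remaining double-positive members. Moving dᵢ into either other term leaves the sum unchanged, whatever the origin of those cells. The usual calculation therefore applies.

Two cells drawn without replacement can be chosen in N(N − 1) ordered ways, of which nᵢ(nᵢ − 1) come from clone i. The probability that they belong to the same clone is thus

D = Σ nᵢ(nᵢ − 1) / [N(N − 1)].

This Simpson index rises as a few clones dominate. Calculate D from each tumor's total CD4+ repertoire, and compare the two tumor types with a rank-sum test, using one value per patient.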